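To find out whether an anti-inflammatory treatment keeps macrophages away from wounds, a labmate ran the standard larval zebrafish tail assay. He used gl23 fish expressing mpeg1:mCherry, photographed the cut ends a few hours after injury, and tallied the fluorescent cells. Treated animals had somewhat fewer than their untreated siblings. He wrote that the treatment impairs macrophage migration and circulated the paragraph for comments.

His conclusion is premature. Some neutrophils glow red in this line, so losing them alone could produce the drop. He should repeat the assay in fish that also carry mpx:GFP and examine individual optical sections. Any cell whose cytoplasm is both red and green throughout belongs in the neutrophil tally. Only the other red cells, with or without green specks, count as macrophages, and his claim holds if those decline. How often the labels coincide is not widely established, so he should record that fraction separately for treated and untreated fish.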